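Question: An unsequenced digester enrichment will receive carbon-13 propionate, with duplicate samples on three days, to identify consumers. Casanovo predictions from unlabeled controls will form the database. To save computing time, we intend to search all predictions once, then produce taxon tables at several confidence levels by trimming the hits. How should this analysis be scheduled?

Model answer: The schedule treats candidates as independent, although they contest the same places. Once a rival occupies a place, ignoring it does not put the rightful occupant there. In DNA-break staining, natural nucleotides probably outrun fluorescent ones, leaving some ends dark and uncountable.

Likewise, wrong same-mass predictions can outscore true peptides for their own spectra. Trimming leaves those spectra unassigned, so consumers are undercounted and strictness appears only to lose peptides.

Schedule a complete search for each cutoff, filtering the database first and starting above 0.99. Removing competitors at that stage can gain more correct labeled peptides than it discards. Choose the cutoff with the most labeled peptides that recur in two samples and match plausible organisms, and only then build the taxon tables.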